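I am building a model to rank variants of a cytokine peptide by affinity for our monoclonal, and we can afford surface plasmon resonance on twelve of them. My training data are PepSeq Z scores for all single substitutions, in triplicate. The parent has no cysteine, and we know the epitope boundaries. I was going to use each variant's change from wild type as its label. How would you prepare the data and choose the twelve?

Give cysteine its own model term, shared across positions, and expect that term to reduce the signal. A single cysteine usually lowers PepSeq enrichment wherever it sits. With your current labels, the model would read that as lost affinity all along the peptide. Do not build in a bonus for dimerisation.

Start with r = mean variant Z / mean wild-type Z. Set the cysteine factor to the median r for cysteines outside the epitope. Fit it yourself, as the pattern is known from very few antibodies and has no established universal size.

Then use the distribution of r among the other flanking variants as your measure of context variation. It may be broad on both sides of one. Assign those amino acids no prior direction, and do not substitute replicate error for this spread, because a context effect can be perfectly reproducible.

Spend nine slots on epitope variants that stand out most against that distribution. Reserve three for wild type, a distant cysteine variant and a high-scoring flanking variant. Those will help show whether enrichment tracks affinity.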